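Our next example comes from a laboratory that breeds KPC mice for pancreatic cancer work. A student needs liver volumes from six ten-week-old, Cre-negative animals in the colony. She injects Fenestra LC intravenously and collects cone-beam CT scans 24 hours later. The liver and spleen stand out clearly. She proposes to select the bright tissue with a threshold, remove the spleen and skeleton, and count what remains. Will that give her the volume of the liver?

The detail to notice is that these animals are Cre-negative. Without Cre, the conditional mutant alleles are not activated, so the mice do not develop the model's pancreatic tumours.

Why check? In a tumour-bearing KPC mouse, this liver agent also builds up slowly in the pancreatic mass, however poorly perfused it is. By the next day, patches of tumour can be as bright as liver, and a threshold may join them to a neighbouring lobe. You would then have to separate the two by anatomy, with help from ultrasound.

Her mice have no such mass, so her proposal is sound. She should choose a threshold between enhanced liver and the surrounding soft tissue and apply the same rule to every animal. After removing spleen and bone, she should look through the slices for ordinary boundary errors. The number of retained voxels multiplied by the volume of one voxel gives the liver volume, and she can report it without further imaging.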